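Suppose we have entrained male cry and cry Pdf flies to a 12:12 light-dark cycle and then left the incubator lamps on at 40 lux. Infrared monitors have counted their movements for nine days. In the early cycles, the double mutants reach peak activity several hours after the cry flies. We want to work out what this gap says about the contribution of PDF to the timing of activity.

Both genotypes still see light, so write their phases as functions of intensity I. The control phase C(I) is nearly flat, whereas the double-mutant phase M(I) moves by many hours. The observed gap, D(I) = ((M(I) − C(I) + 12) mod 24) − 12, inherits that dependence and can change from positive (later) to negative (earlier). Replication at 40 lux only sharpens D(40). It follows that we must estimate D near 30, 300 and 1,000 lux, using day-two peaks before rhythms fade. We attribute a direction to PDF loss only if the sign holds throughout.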